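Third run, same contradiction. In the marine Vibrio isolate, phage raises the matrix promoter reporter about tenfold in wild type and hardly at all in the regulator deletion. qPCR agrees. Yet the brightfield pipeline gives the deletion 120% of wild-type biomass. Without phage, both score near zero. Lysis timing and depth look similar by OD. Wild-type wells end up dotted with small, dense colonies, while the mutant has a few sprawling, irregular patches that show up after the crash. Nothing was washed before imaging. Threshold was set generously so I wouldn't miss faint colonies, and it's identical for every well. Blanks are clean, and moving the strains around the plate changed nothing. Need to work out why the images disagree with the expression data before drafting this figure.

My best bet is that the mutant's patches are matrix-independent aggregates, which the generous threshold scores as biofilm. After lysis, Vibrio cells making little matrix can clump, possibly pushed together by released polymers. Blanks and phage-free wells would miss this. The reporter and qPCR are probably right.

I'll first overlay the masks on the raw images and check what is being summed. Then I'll rescore by integrated optical density, summing -log10(image/background) per pixel, across several thresholds, though dense aggregates will still count.

The deciding test is a deletion of the matrix synthesis genes, grown with and without phage. If it forms the same patches, I'll set a maximum object area that rejects them but keeps mature wild-type colonies, and apply it to every well. In held-out wells, that strain should score near zero, merged wild-type colonies should survive, and the ranking should hold at nearby cutoffs. If sizes overlap, I'll use a matrix stain.

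Meanwhile, I'll image, wash gently twice with salt-matched medium, and reimage. Patches that leave were loose, but staying doesn't prove matrix, so I'd then try DNase I for sticking by released DNA. Patches that expand as OD recovers suggest resistant survivors, which I can streak out and test against the phage. Static patches suggest debris, which should stain heavily with propidium iodide.

For the figure, I'll show representative images beside filtered biomass, with the aggregates reported separately. The expression data belong there too, since a filter tuned to remove mutant objects can't itself prove a defect. Crystal violet is the fallback if segmentation stays ambiguous.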